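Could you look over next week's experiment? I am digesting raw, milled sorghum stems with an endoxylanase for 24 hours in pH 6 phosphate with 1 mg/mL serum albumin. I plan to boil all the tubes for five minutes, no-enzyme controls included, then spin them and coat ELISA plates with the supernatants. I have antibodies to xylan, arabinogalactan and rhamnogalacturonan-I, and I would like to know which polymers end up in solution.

Stop the digests on ice instead of boiling them. Raw grass sheds arabinogalactan and rhamnogalacturonan-I into buffer, and five minutes of heat can erase much of their signal. Boiled controls suffer too, so you would never notice. The glycans probably precipitate with attached proteins, in which case spinning before boiling will not save them.

Chill for 5 minutes, centrifuge at 4,000 × g for 15 minutes at 4 °C, and pass the liquid through low-binding 0.2 µm filters. Snap-freeze single-use aliquots for storage at −80 °C. Thaw on ice, then coat 300 ng of glucose equivalents per well to compare composition, or a common dilution to compare release.

Include enzyme-only blanks, and heat an extra set of no-enzyme controls. The evidence is limited and albumin may contribute, so accept heat only for antibodies whose heated and unheated controls match within replicate variation.

Your xylanase will survive the cold. Just before coating, spike clarified control liquid with soluble xylan, with and without enzyme. If enzyme lowers the signal, read xylan from a heated aliquot and the pectic glycans from an unheated one.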